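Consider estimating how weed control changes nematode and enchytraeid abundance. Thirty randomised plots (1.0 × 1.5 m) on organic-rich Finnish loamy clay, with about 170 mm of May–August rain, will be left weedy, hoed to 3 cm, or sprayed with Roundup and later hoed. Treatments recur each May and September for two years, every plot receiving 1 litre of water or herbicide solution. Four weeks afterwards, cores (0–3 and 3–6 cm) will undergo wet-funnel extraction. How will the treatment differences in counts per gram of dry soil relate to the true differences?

I picture a nematode or enchytraeid in the top few centimetres, knowing that it will be counted only if it is inside the core and can crawl out of it. On treatment day it receives a litre spread over 1.5 square metres, about 0.7 mm, which barely wets the surface and is the same everywhere. The hoe may kill it, and the spray might briefly impair it. But four weeks then pass, during which glyphosate binds to soil and degrades along with its surfactant. By sampling, the animal has most likely recovered or died, and death or poorer breeding after the loss of roots is a real treatment effect.

Next I wonder whether it could be alive but dormant, since weeds draw water from the soil while hoeing exposes the surface. To distort the comparison, drought would have to immobilise a substantial share of animals in one treatment only. Rainfall of 170 mm makes a fairly dry summer, but organic-rich clay in a cool climate retains water well. Once in the funnel, a quiescent nematode is soaked and generally resumes moving within hours, so I expect little bias from this.

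An enchytraeid tolerates drying less well and may retreat below 6 cm. The two layers would give some warning of that, and the water contents obtained for the dry weights will show whether treatments differed enough to matter. After coring, an animal kept cool and sealed should stay active until extraction. Some will remain trapped in clay aggregates, but all plots share that soil.

I therefore expect the counts to track the true differences in direction and approximately in proportion, for the top 6 cm at sampling. Absolute numbers and absolute differences will be underestimated because recovery is incomplete and eggs and cocoons are missed, but ratios between treatments should hold.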